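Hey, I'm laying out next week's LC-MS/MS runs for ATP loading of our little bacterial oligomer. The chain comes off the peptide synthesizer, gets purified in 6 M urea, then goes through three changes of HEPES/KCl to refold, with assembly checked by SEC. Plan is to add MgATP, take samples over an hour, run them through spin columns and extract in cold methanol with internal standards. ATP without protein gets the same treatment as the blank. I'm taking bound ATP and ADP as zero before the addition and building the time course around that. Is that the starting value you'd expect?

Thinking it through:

Where could nucleotide come from before the addition? ATP binding proteins purified from cells often carry ATP or ADP with them. But this chain comes from a synthesizer and has never been inside a cell. It then meets urea, HEPES and KCl. None of those supplies nucleotide.

Could the oligomer make its own while it refolds or sits in storage? I see no route. Even an active enzyme would need an adenine nucleotide precursor, and there is none. Assembly can create a binding pocket, but it cannot fill it. Could it scavenge something during SEC? That would need nucleotide in the running buffer or a contaminated column, and nothing you describe suggests either.

What might the protein do once MgATP arrives? It may hydrolyse some, and it could keep doing so during the spin. Bound ADP could therefore rise over the hour. It could also pick up the trace ADP present in ATP stocks. Weakly bound nucleotide may come off in the column. These affect what the later samples mean, but none acts before the addition.

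Would a high first sample argue against zero? No. Binding can be faster than mixing and spinning, so the earliest processed sample may already be well loaded. I would plot it at its real elapsed time.

Could the measurement itself create an offset? Some free ATP may pass through the column, and some may break down during handling. Your blank without protein estimates that background. The internal standards cover extraction losses and ion suppression.

So yes, I would expect zero bound ATP and zero bound ADP before the addition, within your detection limit. I am very confident of that because the material has had no source of either. Go ahead with the time course as planned.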